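The job in my first reading is to judge how closely lung cells made from stem cells resemble those from tissue. Growing both alike gives too poor a verdict, because the helper fibroblasts that tissue cells require push the stem-cell products away from their identity.

The second concerns making protein in medaka fish eggs. Two plasmids tie when injected at the customary site, the cytoplasm. In yolk, one yields several times more, possibly because its promoter is especially active in the surrounding layer.

Both times, a verdict that seems to be about the candidates depends on where they were tested. Now for my own job.

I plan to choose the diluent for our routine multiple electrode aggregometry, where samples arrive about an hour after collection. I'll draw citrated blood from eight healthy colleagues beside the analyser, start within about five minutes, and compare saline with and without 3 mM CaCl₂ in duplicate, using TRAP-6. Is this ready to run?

Not yet, because my one test condition may favour a candidate that would lose in service. The diluents correspond to the plasmids, and the delay to the injection site. I risk discarding calcium wrongly. I shouldn't give each candidate its own conditions, as with the lung cells, because our delivery time is fixed.

The particular fact, still unexplained, is that calcium helps rested citrated blood but its TRAP response is about 30% depressed at five minutes. Plain saline is already at full response, so it appears to win. I'll hold the samples for an hour, run both diluents in parallel, and calculate the mean paired difference with its confidence interval. I expect to choose 154 mM NaCl with 3 mM CaCl₂.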